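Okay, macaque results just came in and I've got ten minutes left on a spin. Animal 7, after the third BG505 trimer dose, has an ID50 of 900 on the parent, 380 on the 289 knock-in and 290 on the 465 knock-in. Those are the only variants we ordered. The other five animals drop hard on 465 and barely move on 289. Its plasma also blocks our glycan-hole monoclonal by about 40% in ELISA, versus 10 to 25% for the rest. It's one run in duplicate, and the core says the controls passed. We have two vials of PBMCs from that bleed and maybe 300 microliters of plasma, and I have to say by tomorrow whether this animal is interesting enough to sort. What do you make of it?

My best bet is that animal 7 shares the others' likely C3/465 response, plus a second response you can't place yet. It could target the 241/289 glycan hole, but the 289 knock-in (P291S) can also block antibodies to the neighboring C3/V4 site. How often that happens in macaques is unclear. I'd give a provisional yes to sorting one vial if you want hole antibodies. If you're after breadth or a new epitope, keep the cells frozen, because all three specificities are known and usually strain specific.

The drops are about 2.4-fold on 289 and 3.1-fold on 465, which fits two populations each carrying part of the titer. One population affected by both glycans is also possible. However, twofold variation between runs is ordinary, so the 289 effect could shrink on repeat, and 380 and 290 are indistinguishable. The 40% blocking doesn't settle it, since C3/V4 antibodies can also block hole antibodies.

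A neutralization repeat won't read out by tomorrow, so ask for it before anyone thaws cells. Run the parent and both knock-ins side by side in duplicate, in threefold steps from 1:50, with one typical animal for comparison. That should take about 30 to 50 microliters. Today, you could spend another 20 on a titrated competition ELISA alongside trimer binding, to check that the extra blocking isn't just a higher overall titer.

Also order the 241 knock-in (S241N), N339A, a 357 to 360 mutant and the 289/465 double knock-in, and reserve 100 microliters for follow-up. Loss on 241 supports a hole response. Loss on both C3 mutants with 241 unaffected favors C3/V4, while 357 to 360 alone can't separate it from C3/465. If a substantial titer survives on the double, there may be a third specificity, which would justify a small heterologous panel. If the 289 effect disappears on repeat, choose whichever animal has the best titer and most cells.

For the sort, use parent trimer in two colors and map the monoclonals afterward, so you don't gate away something unexpected. Preblocking the bait with a base-specific Fab cuts down on unwanted base binders.

For tomorrow, I'd say: "Animal 7 may have a second response, epitope unresolved. We'll sort one vial for hole antibodies if the 289 effect repeats and the titer also drops on 241."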